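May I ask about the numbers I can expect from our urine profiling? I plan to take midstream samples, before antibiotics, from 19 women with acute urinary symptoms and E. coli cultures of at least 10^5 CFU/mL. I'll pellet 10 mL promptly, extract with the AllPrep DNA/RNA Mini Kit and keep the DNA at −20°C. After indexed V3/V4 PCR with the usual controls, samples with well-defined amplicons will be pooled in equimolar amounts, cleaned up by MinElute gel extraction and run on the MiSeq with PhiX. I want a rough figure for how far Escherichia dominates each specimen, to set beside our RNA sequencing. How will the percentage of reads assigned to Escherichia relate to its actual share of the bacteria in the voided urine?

If the percentages proved wrong despite clean controls, reagent DNA would be one suspect. However, 10 mL at 10^5 CFU/mL contains at least a million E. coli, each with seven 16S genes per genome. Reagent backgrounds of roughly hundreds to thousands of copies would contribute around a percent or less, even with mediocre recovery. That matters for rare taxa, but contamination sufficient to obscure dominance should be conspicuous in the blanks.

What blanks cannot see is unequal recovery. Without bead beating or enzymatic pretreatment, AllPrep lysis favours E. coli over thick-walled Gram-positive organisms, including lactobacilli collected during voiding. Gene copy number adds a similar bias, since many accompanying organisms carry only two to six copies.

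The consequences depend on how much other flora is present. With an illustrative threefold combined advantage, a true 90% would read as 96%, while a true 50% would read as 75%. Turning a 10% minority into 90% of reads would require about an eightyfold advantage. In untreated, symptomatic women with these cultures, E. coli usually does predominate, so seriously false dominance is unlikely.

The read percentage should therefore be a reasonable rough estimate of the Escherichia share, probably a large majority in most specimens and often above 90%, with some upward bias. Reads labelled Escherichia/Shigella should be counted together. The figures can stand beside the RNA sequencing as percentages of 16S reads, with more latitude for mixed specimens near the culture threshold.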